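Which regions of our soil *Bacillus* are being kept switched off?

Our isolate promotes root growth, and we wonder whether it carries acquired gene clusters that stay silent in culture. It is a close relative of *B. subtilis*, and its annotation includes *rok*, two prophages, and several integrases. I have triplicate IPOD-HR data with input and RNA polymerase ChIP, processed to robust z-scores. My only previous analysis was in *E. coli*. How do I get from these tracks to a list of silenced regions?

The *rok* gene is the detail that changes your analysis, because Rok domains in *B. subtilis* score negative. IPOD measures what collects at a phenol-chloroform interphase, and some bound DNA is underrepresented there. It probably partitions elsewhere, though that is unproven. Likewise, AT-rich islands overlapping H-NS in *Vibrio cholerae* are often negative, while its positive domains are GC-richer and favor metabolic genes. An *E. coli* style enrichment search misses such islands however far you relax it.

Begin by viewing any counterparts of known Rok targets, since the sign needs establishing for your isolate and protocol.

Next, make tracks smoothed over 256 bp and 512 bp. As a starting cutoff, take the 90th percentile of the 256 bp track, or the 75th for a permissive list. Start domains where the median of the 512 bp track exceeds that cutoff across at least 1,024 bp. Grow them while the median remains above it, without crossing zero. Then, crucially, multiply all scores by −1 and repeat with freshly calculated cutoffs. Store the two lists separately.

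Check every negative call against IPOD versus input before polymerase subtraction. Discard those that appear only afterward, because the correction can push highly transcribed genes below zero. For either sign, insist on low polymerase occupancy or expression, consistent replicates, and enough uniquely mapped input. Mark poorly mapped prophage repeats as missing data.

Now test each list against the rest of the chromosome for AT content, mobile elements, and any known binding sites by shuffling intervals of the same lengths. Do not select AT-rich calls first, as that makes the test circular.

Report both lists as candidates. If you can delete *rok*, keep the wild-type boundaries and look chiefly for gains in polymerase and RNA. Expect scores to rise where Rok caused depletion, and examine domains individually, because an average can hide a few responders.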